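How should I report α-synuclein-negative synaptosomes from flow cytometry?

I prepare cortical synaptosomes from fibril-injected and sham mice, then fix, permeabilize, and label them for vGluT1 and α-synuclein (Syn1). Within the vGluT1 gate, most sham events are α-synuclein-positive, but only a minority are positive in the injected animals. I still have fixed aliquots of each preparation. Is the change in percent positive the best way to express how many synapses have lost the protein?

I would label those spare aliquots before reporting anything. A cytometer, like a microscope, only sees antibody that has bound. Syn1 needs access to residues 91–99, which border the fibril core, so a synaptosome holding aggregated protein might land in your negative gate.

Run two tubes per mouse, one with Syn1 and one with an antibody against a distant site, such as residues 130–140. Gate both on vGluT1 without reference to α-synuclein. Give each antibody a cutoff based on its own negative control, and keep it for all animals. The sham samples should be about equally positive with both antibodies. If they aren't, suspect a sensitivity difference.

Next, take each mouse's background-subtracted mean fluorescence across the whole vGluT1 gate and compute 100 × (1 − injected mean / sham mean) per antibody. Make those two numbers your headline. Percent positive can collapse when a population slides just below the cutoff, so try moving it.

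If both labels dim, depletion is supported. A larger drop with Syn1 could reflect a hidden epitope, although this comparison cannot prove that.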